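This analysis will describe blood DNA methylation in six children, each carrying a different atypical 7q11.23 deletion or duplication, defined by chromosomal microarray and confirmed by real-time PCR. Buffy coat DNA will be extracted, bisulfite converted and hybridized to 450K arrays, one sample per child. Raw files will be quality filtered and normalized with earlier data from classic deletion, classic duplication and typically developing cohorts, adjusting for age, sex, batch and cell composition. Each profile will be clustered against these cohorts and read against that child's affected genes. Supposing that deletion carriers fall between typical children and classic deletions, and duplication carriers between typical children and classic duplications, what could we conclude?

Let's draw an axis with classic deletions on the left, typical children in the middle and classic duplications on the right. Our atypical deletions land partway left, and our atypical duplications partway right. What else, besides gene dosage, could put them there?

We have one sample per child, so a swap would attach a profile to the wrong genotype. But swapping a deletion with a duplication would put both on the wrong sides, which we don't see. A swap within one class could go unnoticed and affect our gene assignments, although it would leave the overall pattern intact. That is unlikely with six samples, and we can check recorded sex and, where probe coverage allows, each child's copy number change from the raw intensities.

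What about batch? Our six are new and the references are old, so adjustment cannot perfectly separate batch from biology. However, a shared technical offset would push all six the same way, whereas we see opposite shifts that follow genotype. Batch could alter the distances, but it is a poor explanation for their directions.

We should also allow that, if we choose CpGs for separating the reference cohorts, new samples will look slightly less extreme even with a full effect. For a strong signature this shrinkage should be small, so it matters mainly for a child just outside a classic cluster.

So we can conclude that these atypical rearrangements are associated with partial versions of the classic methylation signatures, in the direction expected from copy number. That supports a dosage-sensitive effect and suggests that more than one gene or regulatory element in the interval contributes. Comparing each child's position with the affected genes lets us nominate candidates. With one child per rearrangement, we cannot establish any single gene's contribution, and an intermediate blood profile does not by itself imply intermediate clinical severity.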